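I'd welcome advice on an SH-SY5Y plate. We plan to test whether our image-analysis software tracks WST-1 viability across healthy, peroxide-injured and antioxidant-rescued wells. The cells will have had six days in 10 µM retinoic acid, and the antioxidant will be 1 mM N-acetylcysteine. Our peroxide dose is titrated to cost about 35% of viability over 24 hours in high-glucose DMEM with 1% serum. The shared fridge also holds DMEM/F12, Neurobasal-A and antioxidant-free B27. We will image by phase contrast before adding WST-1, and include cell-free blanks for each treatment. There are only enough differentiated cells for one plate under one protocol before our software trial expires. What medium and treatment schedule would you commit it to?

You need this plate to contain healthy, injured and rescued cells, with a WST-1 signal that reflects the cells you photographed. You do not need to establish how the rescue works, and that shapes the choices.

Take the medium first. DMEM/F12 and Neurobasal-A normally contain pyruvate, which consumes peroxide as well as feeding cells, and F12 brings metals that alter peroxide chemistry. Even antioxidant-free B27 supplies protective protein and survival signals. Any switch could shift your 35% injury. Your DMEM may contain pyruvate too, and serum removes some peroxide, but the titration already includes those effects. Retinoic acid can change stress tolerance, so I am assuming you titrated on similarly differentiated cells.

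Next, N-acetylcysteine supports glutathione synthesis, but it also reacts with peroxide in the medium. That would confuse a claim about intracellular protection. For testing software, it simply helps produce the protected wells you want. Washing it out before the challenge would make rescue less dependable. Its acidity should be manageable at 1 mM in buffered medium.

The same thiol can also reduce WST-1 without any cells, making rescued wells look more viable than they are. Your blanks help, but cells change how much thiol remains after a day, so subtraction may be imperfect. Replacing the medium before the assay should remove most of this interference.

That exchange can itself dislodge injured cells. If you photograph first, the software may count cells that never reach the assay, so the images should follow the exchange.

I would commit to the same high-glucose DMEM with 1% serum, handling retinoic acid exactly as in the titration. Give the rescue wells fresh 1 mM N-acetylcysteine for one hour, then leave it present through the 24-hour peroxide exposure, with matching vehicle additions elsewhere. Afterward, gently replace the medium in every well, including blanks, with warm, treatment-free DMEM containing 1% serum. Then image and add WST-1 straight away. I am fairly confident this will give three useful conditions, although the rescue may be partial, which would still serve your comparison.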